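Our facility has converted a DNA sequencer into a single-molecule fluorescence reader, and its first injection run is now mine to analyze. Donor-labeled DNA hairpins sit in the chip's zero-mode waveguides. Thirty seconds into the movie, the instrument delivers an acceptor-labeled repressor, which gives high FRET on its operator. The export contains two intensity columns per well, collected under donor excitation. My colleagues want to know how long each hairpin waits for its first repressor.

My first instinct is to stop the clock when FRET efficiency rises. But these wells are still waveguides, so injected protein can stick to them and add acceptor light without any acceptor laser. I would stop the clock too early. A real arrival also takes light away from the donor, and I need to insist on that.

I will correct background and bleed-through, then mask stretches where the donor goes completely dark. The upper donor plateau, conveniently visible before injection, supplies each hairpin's unbound level. Its median is D0, though I must check that this level holds after delivery.

From acceptor A and donor D, I then compute A × (D − D0)² frame by frame. Protein on the wall scores almost nothing. Each trace gets a single cutoff between its baseline and its plainly anticorrelated events, and the first crossing marks arrival. A chip-wide cutoff would fail because the score scales with brightness cubed.

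I have no error rates for this approach, so I will request the same injection over hairpins with a nonbinding operator, expecting essentially no calls.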